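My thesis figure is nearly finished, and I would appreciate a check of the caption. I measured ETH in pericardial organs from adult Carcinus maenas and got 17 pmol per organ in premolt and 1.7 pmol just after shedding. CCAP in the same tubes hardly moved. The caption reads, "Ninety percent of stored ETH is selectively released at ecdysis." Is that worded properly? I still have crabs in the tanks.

Take the percentage out for now. ETH is packed onto the anterior and posterior bars, which are easily lost from the clear, fragile organs of a newly shed crab. Dissection alone can produce an apparent drop of around 95%. CCAP runs throughout the organ, so its stability cannot show that you collected the bars.

Use your remaining crabs as follows.

1. Confirm both distributions by double staining whole mounts.
2. Record whether the bars are intact before extracting anything, discard organs on that basis only, and count discards at each stage. This matters most.
3. Remove the bars from some premolt organs to see whether that reproduces your tenfold gap.
4. Repeat the comparison with complete organs taken just before and after shedding, staining spares for emptied terminals.
5. Look for an HPLC-confirmed ETH peak in hemolymph during emergence.

Until then, write, "Less ETH was recovered after ecdysis, but organ completeness was not verified, and greater tissue loss at this stage could explain the difference." Whether the store really falls is still an open question.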